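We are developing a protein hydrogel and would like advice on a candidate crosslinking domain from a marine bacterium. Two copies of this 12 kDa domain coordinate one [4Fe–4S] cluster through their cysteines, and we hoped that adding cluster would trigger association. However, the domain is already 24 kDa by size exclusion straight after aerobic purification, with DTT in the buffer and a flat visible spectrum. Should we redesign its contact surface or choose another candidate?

Hold off on both, because the domain may already switch as you hoped. A flat spectrum excludes an appreciable amount of cluster but cannot reveal zinc, which could have entered from the medium or buffers and clamped two copies together at their cysteines. DTT would leave such a clamp in place, and redesigning the surrounding surface would address the wrong cause.

I would test the free domain in this order.

1. Divide a batch, and soak half in 100 mM pyridine-2,6-dicarboxylic acid buffered with 25 mM MOPS at pH 7.0. Allow a full night at room temperature. Take most care here, since a mild EDTA rinse might leave the metal behind and lead you to discard a good candidate.

2. Size both halves at one concentration on the same calibrated column, keeping the eluent degassed and reducing. The appearance of a 12 kDa peak is evidence for a metal crosslink.

3. Build a control with alanines in place of the coordinating cysteines. Once NMR or circular dichroism shows it is folded, see whether it is monomeric irrespective of soaking.

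4. Test the trigger. Exchange out the chelator, exclude oxygen, and supply 5 mM DTT with ferric chloride and sodium sulfide in up to twelvefold excess. Desalt the next morning and size again. A working switch yields colored dimers while the control yields none. Plan for roughly half the protein to convert.

5. Analyze iron and acid-labile sulfide promptly. When only dimers contain cluster, each holds R/(4f) clusters, where R is bulk iron per two domains and f is the share of protein dimerized.

If the domain passes, build your material from stripped protein, bearing in mind that these crosslinks can break down over hours even anaerobically. This reasoning rests on limited in vitro evidence, so compare the elemental content of the two halves yourself. Redesign becomes sensible if the dimer outlasts both proven metal removal and loss of its cysteines.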